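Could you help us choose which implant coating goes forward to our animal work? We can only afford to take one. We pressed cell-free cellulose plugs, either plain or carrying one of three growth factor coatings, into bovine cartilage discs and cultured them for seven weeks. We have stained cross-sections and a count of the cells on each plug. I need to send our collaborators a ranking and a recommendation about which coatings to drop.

Most people would first rank by cell count, but that could discard a coating that preserves cartilage. Cultured surfaces erode and seem to release chondrocytes, flattering plugs in deteriorating discs.

Before choosing, score each section's articular surface blind, from 0 for intact to 3 for completely lost. Report the raw ranking beside a comparison among similarly eroded discs, an unvalidated check that requires overlapping scores. Favor coatings that add cells without adding erosion, and keep sparsely colonized ones with smooth cartilage in contention. Findings vary between laboratories, so plot count against erosion across your own animals.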